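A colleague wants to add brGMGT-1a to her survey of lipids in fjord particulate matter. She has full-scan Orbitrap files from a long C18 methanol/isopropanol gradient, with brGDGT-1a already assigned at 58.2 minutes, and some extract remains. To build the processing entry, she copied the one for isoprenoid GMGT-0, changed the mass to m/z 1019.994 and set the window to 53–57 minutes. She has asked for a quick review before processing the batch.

Most people would borrow the isoprenoid pattern as she did, since those bridged lipids precede their unbridged partners on C18 by a few minutes. That order cannot be assumed for branched lipids. Expect brGMGT-1a just after brGDGT-1a, as two maxima roughly 0.4 and 0.7 minutes later. Her window would probably close before it arrived.

She should look first between 58.2 and 59.2 minutes, including the tail of brGDGT-1a, and then scan the remaining trace. A tolerance near 3 ppm will limit isotope interference between the overlapping compounds.

Every candidate needs MS/MS, because brGDGT-1b has the same formula. That unbridged lipid readily loses a whole alkyl chain, whereas the bridge suppresses this loss. If both maxima are confirmed, she should integrate both, sum their protonated, ammonium and sodium signals, and divide by the internal standard area for comparison between samples.

The expected spacing rests on a single method, so she should measure it herself, checking assignments with a characterised extract run in both normal and reversed phase.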